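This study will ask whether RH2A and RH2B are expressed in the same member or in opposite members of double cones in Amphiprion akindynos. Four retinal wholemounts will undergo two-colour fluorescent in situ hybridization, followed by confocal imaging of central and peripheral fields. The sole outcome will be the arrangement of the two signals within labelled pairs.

Analysis will use the fluorescence images directly. Separate, unhybridized retinas would be needed if we were reporting cones per unit area, because hybridization generally understates those densities in this fish. Our outcome concerns which cell expresses which opsin, a question the probes are well suited to answer.

In clearly labelled fields, we will outline each double cone, inspect both channels, and classify each member as carrying RH2A, RH2B, both or neither. We will summarize the arrangements by fish and region, and all four retinas will be hybridized as planned.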